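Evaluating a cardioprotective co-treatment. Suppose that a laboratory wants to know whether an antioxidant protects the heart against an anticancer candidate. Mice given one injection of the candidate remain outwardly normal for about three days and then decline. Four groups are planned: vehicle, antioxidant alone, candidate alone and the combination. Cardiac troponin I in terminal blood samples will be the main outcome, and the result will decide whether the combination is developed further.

Cardiac markers can peak and return to baseline before an animal looks ill, even though its heart remains damaged. Protection can be measured only while the unprotected group has a rise to reduce. Comparing groups at peak drug exposure or at the onset of illness may show no difference, and a useful co-treatment may be discarded.

Sample all four groups at about 24 and 48 hours, with a further collection at 6–8 hours if numbers permit. Use one bleeding technique throughout, preferably avoiding cardiac puncture. At each time, first confirm that the candidate alone raises troponin above vehicle, and then ask whether the combination lowers it. A reduction at 24 hours alone could mean that injury was merely postponed.

These times rest on limited evidence, and laboratories differ over whether the elevation ends after 36 hours or persists at 48. Check them with a preliminary time course in the model at hand.

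Routine histology cannot replace correct timing, because injured and protected hearts may both appear normal. Support any claim of protection with electron microscopy of tissue fixed in glutaraldehyde.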